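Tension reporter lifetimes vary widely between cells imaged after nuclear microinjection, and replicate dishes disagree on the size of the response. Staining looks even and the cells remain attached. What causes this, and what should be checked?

The likeliest cause is variation in injected volume. Identical pressure and timing deliver different amounts as the tip fouls or is replaced, so nuclei swell differently between cells and dishes. Assuming a Flipper-type reporter, I'd check these in order.

1. Measure delivery by co-injecting about 0.5 mg/mL of far-red dextran, 70 kDa or larger. Plot lifetime change against integrated tracer signal and nuclear swelling. A correlation points to dose, while a decline with injection order suggests fouling.

2. Look for tracer in the cytoplasm. A leaking envelope can release tension while the cell stays attached. Analyse those cells separately, and reduce pressure or pulse length if they are common.

3. Fix the delay before imaging, because the response can change over seconds to minutes. Follow a few cells for ten minutes to choose the time, then inject and image one at a time, subtracting each cell's own baseline.

4. Match conditions between dishes. Lifetime depends on temperature and lipid composition even when staining looks even. Standardise confluence, serum and time since staining, allow ten minutes on the stage, and limit evaporation, which raises osmolality.

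5. If you inject by FluidFM, keep tip shape, dwell and retraction speed fixed. Withdrawing a pyramidal tip can raise envelope and ER lifetimes further, probably by stressing the cell again. Compare frames just before and after retraction without injecting, and if lifetime jumps, try a sharpened cylinder, which tends to avoid this.

6. Check the analysis. Use one fitting model, aim for about 10,000 photons per region, and separate the nuclear rim from the ER. Comparing odd and even baseline frames shows how much scatter is measurement noise.

The quickest way to separate these is one session with three dishes, each containing about five untouched, five puncture-only and ten injected cells, all imaged before and after. If untouched cells differ between dishes, look at conditions or instrument drift. Scatter that appears with puncture alone indicates damage or withdrawal stress, and scatter confined to injected cells indicates delivery.

Finish each dish with a hypotonic shock as a positive control. If that response is consistent but injection remains variable, report lifetime change against measured swelling, with dishes as replicates, or use controlled indentation if you only need to load the envelope.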